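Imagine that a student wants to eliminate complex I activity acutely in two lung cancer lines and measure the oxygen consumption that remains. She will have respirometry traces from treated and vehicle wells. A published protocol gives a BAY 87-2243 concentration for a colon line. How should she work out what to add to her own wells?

Most people would copy the published concentration. But remaining respiration depends on how much enzyme stays active, and the dose needed to silence it can differ about twentyfold between lines. Leftover oxygen consumption could therefore just mean underdosing.

FCCP drives respiration to its maximum, exposing surviving capacity. It follows that she should titrate each line and take the lowest dose abolishing FCCP-stimulated respiration.

Cells without complex I lack the target, so any drug-induced slowing of their growth arises elsewhere. She should accept her dose, however high it looks, if it spares isogenic knockouts, and otherwise change dose or drug.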